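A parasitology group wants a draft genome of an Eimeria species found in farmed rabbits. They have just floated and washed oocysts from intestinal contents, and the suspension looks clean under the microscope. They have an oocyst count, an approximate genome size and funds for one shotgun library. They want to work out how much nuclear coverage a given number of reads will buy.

A library samples all the DNA in an extract. Let P be the parasite nuclear mass, O its organellar mass and C the rabbit and bacterial mass. The nuclear read fraction is approximately f = P ÷ (P + O + C). For N reads of trimmed length L and genome size G, depth is NLf ÷ G.

Assuming f is near one fails because microscopy cannot reveal C, which can dwarf P at harvest.

Sporulation takes each oocyst from two genomes to eight, so it can raise f fourfold at most. In chicken E. tenella, this keeps pace with organellar replication, leaving O near 6% of parasite DNA. Waiting therefore costs little.

Any larger gain requires lower C or better oocyst breakage. Slow contaminant decay is the probable reason that weeks of storage can add roughly another tenfold.

So agitate the oocysts in 2% potassium dichromate at about 21°C for about five weeks before washing, bead-beating and extracting. That timing is unverified for rabbit species. Follow nuclear copies per nanogram by weekly qPCR until they plateau, then measure f with a shallow pilot.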